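Dear student,

How far can a label be trusted away from home? In blood, the surface protein CD14 serves to pick out monocytes. In liver, some T cells wear it too, probably borrowed from neighbours, so discarding everything that bears it throws away real T cells.

Likewise, a surface profile that isolates glial progenitors from spinal cord collects mostly neurons from embryonic rat dorsal forebrain. Stricter sorting doesn't help, though a neuronal stain exposes them. Both labels met populations they were never tested against.

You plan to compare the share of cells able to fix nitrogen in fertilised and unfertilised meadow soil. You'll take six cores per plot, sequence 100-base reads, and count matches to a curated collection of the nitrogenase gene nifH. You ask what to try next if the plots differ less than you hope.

You too have one identifier loose in a poorly surveyed crowd. Fragments of other proteins could be your neurons, raising both counts and flattening a real contrast. Deeper sequencing would simply collect more of them.

For your soil this is only a suspicion. But in seawater, despite curated references and tuned cutoffs, the C-P lyase marker phnJ can outnumber a required partner about tenfold and trend the opposite way, probably through false matches.

So next count nifD and nifK too. Correct each gene for length and copy number, and normalise to single-copy genes. Tabulate best-hit lineages, then recalculate with those supported by all three subunits, which should bring the estimates together. Report a difference in prevalence only when abundance, taxonomy and trend all agree.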